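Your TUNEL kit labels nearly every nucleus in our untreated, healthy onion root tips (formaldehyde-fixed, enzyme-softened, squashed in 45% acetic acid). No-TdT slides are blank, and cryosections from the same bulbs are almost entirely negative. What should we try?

Try squashing in PBS instead of acetic acid. Your negative cryosections suggest that the roots are healthy, and the blank no-TdT slides show that the signal is real end labeling, so the DNA is most likely being broken during preparation.

The acid is the first suspect, because it depurinates DNA and leads to breaks, especially with warming or long exposure. A close second is the softening mix, since cellulase and pectinase preparations often contain nucleases. For that, use purer enzymes, shorten the digestion and add about 10 mM EDTA. Incomplete fixation can also leave the root's own nucleases active during digestion, so fix in fresh, buffered 4% formaldehyde for about an hour, with brief vacuum infiltration.

You can separate the main causes in one run. Treat your cryosections with buffer alone, softening mix alone, 45% acetic acid alone, or both treatments, using your usual times and temperatures. Whichever turns them positive is the step to change. Include a DNase I positive control and a no-TdT slide.

For acid-free squashes, rinse the softened tips, tease the terminal 1 to 2 mm apart in PBS on a charged slide, press straight down, and freeze off the coverslip. Skip any HCl or flaming. Untreated meristems should then be nearly blank, although a few positive root cap cells are normal.

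If background persists, use nuclei chopped from fixed tips, or do the experiment on cryosections, which already work for you.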